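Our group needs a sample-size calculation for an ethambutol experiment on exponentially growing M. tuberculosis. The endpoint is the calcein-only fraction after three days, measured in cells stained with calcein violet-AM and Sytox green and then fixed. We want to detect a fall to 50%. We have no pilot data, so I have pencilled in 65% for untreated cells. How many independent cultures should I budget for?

Change the untreated value first. Cells still growing exponentially should be about 90–95% calcein-only, because neither the envelope nor formaldehyde costs much signal. A value of 65% is more typical of a culture over a week old. Your anticipated difference therefore grows from 15 points to about 40.

That baseline has narrow support, from one strain in one laboratory, so run a pilot in your medium through day three. Take the calcein cutoff from unstained cells, but fit the Sytox edge around the complete live cluster in dual-stained, untreated cells. Define dead cells with a stained, heat-killed sample. Quadrants set on unstained cells could depress the baseline and appear to confirm your guess.

Estimate the between-culture standard deviation, s, from treated and untreated pilot flasks. For 80% power at two-sided 5% significance, cultures per arm are approximately 16 × s²/d², where d is the difference in points. Using 15 instead of 40 inflates that estimate about sevenfold. If the answer is small, use an exact t-based calculation, and keep at least three age-matched cultures per arm.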